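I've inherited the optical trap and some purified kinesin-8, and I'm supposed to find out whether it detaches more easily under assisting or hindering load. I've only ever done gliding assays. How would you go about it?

I'd use a force clamp on single-motor beads, pulling both ways along the same microtubule.

- Immobilize taxol-stabilized microtubules and use your gliding buffer with 1 mM ATP, casein and oxygen scavenger.
- Attach motors by a tail tag to 0.5 to 1 µm beads, diluting until under a third move, which gives mostly single motors.
- Calibrate at about 0.02 pN/nm.
- Let each motor walk to reveal the plus end, then ramp to 0.5 to 3 pN either way, since kinesin-8s can stall near 1 pN. Load at about 5 pN/s, as an abrupt trap jump might itself bias release in one direction.
- Collect about 50 events per force and direction across several beads, and compare detachments per second attached. Score slips separately, because kinesin-8 can slip without releasing.

Without feedback, sweep the stage slowly both ways and compare rupture forces at matched loading rates. Practice on kinesin-1 if available, as its runs are unmistakable.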